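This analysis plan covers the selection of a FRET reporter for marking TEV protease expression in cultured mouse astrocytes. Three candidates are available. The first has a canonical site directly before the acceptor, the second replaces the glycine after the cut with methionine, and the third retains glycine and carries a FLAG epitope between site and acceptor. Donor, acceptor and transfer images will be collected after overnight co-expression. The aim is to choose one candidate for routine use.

Cleavage will be measured for every candidate, because a site beside a folded domain can remain mostly uncut overnight, probably through restricted access. In vitro specificity tables will not be used to declare candidates equivalent. We expect the third to perform best, since a charged spacer of about ten residues after a retained glycine can permit nearly complete cleavage.

1. We will calculate FRET efficiency E per cell after correcting for bleed-through and direct acceptor excitation. For each candidate, R = E(with protease)/E(without protease), and 1 − R approximates the cleaved fraction. Substantial residual FRET will count as intact reporter unless shown otherwise.

2. We will plot R and its spread against protease plasmid dose. A continuing decline with wide scatter will indicate that cleavage has not reached a plateau.

3. We will interpret the methionine candidate under first-order kinetics, where relative rate f leaves R^f. A tenfold slowdown turns a half-cut reporter into one that is less than a tenth cut. FRET near control levels will therefore not be taken to mean that protease is absent.

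4. The primary comparison will be between the glycine candidates with and without the spacer, at one shared subsaturating dose. Saturating doses conceal rate differences and will not be used for ranking.

5. We will track the calibrated donor-to-acceptor ratio. A rise above one will prompt a proteasome inhibitor test for degradation of released acceptor. The spacer is the preferred remedy, because stabilization by methionine risks losing cleavage.

A candidate will pass if a modest dose yields R near zero, little variation between cells and a ratio near one. Our expectations rest on limited HeLa evidence and must be confirmed in astrocytes. This design cannot separate spacer charge from distance or establish whether methionine works with a spacer.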